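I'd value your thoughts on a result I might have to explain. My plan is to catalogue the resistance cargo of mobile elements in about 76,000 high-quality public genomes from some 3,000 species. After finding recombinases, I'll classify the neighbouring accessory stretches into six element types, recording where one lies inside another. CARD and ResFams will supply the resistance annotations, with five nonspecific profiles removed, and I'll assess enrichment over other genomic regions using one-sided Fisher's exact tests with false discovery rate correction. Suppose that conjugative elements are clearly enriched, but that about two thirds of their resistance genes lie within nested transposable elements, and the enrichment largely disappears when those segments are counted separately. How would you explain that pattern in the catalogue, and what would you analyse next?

I would start with what is being counted. A resistance gene in a transposon inside a conjugative element belongs to both, so the inclusive count credits the host element with its passenger's cargo. Removing two thirds of the resistance genes, but probably a much smaller share of the sequence, cuts their density up to roughly threefold, which could easily erase the enrichment.

Could reassignment simply have cost you statistical power? With 76,000 genomes, the remaining third should still be a large number, so an odds ratio falling towards one reflects where the genes sit. It also makes biological sense. Transposons move genes between DNA molecules, conjugative elements move them between cells, and antibiotic selection favours the combination.

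Next I would compare resistance gene density in nested transposons, transposons elsewhere and conjugative backbones, reporting odds ratios by species so that heavily sequenced pathogens don't dominate. I would also ask whether conjugative elements carry more transposons per kilobase than phages or the rest of the genome. Finally, I would look for near-identical resistance transposons in different backbones and distant taxa. Different backbones would support independent insertions, while a shared backbone across taxa would support transfer of the whole assembly.

Report both the inclusive and separated counts. The likely explanation is that transposable elements are the main immediate carriers of this resistance, and conjugative elements are enriched because those transposons hitchhike on them.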